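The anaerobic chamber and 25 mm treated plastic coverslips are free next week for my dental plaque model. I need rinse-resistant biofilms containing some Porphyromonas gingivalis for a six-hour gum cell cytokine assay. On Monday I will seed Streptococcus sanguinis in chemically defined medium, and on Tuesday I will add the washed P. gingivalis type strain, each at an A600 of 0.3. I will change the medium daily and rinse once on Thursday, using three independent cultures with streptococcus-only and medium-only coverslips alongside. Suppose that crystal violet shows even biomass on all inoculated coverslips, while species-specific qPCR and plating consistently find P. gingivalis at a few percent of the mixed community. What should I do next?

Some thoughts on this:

Carryover of unattached cells is the first possible explanation for finding P. gingivalis on Thursday. An A600 of 0.3 represents a few hundred million cells per millilitre. If Wednesday's change, Thursday's medium removal and the rinse each leave about 5 percent of the liquid, roughly one free cell in ten thousand remains, or around 100,000 from a few millilitres. A 25 mm coverslip has nearly 5 square centimetres of surface and could readily hold 100 million bacteria, so a few percent means millions. Residual inoculum is too small to explain that comfortably.

Streptococcal antagonism could leave DNA from dead cells. However, S. sanguinis needs oxygen to make appreciable hydrogen peroxide, so production in the chamber should be negligible, and daily medium changes limit acid accumulation. Recovery by plating at about the same proportion as qPCR shows directly that the minority species is alive.

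Mechanical loss also looks unimportant. Crystal violet cannot distinguish species, but even staining after rinsing establishes retained biomass, while the specific assays establish composition. Similar staining in mixed and streptococcus-only films is expected, because a few percent more cells would disappear within ordinary staining variation of perhaps 10 to 20 percent.

The remaining question is whether a few percent is a meaningful exposure. Millions of P. gingivalis facing several hundred thousand to a million gum cells would give several bacteria per cell or more, which meets the requirement for some to be present. Its proteases can degrade cytokines over six hours, but that belongs to the organism's net effect on the measured response and does not make the biofilm unsuitable. The streptococcus-only and medium-only coverslips provide the relevant comparisons.

Those results across three independent cultures would make it very likely that the model is fit for its purpose. The next step is to take biofilms prepared in the same way, with both sets of controls, into the six-hour gum cell cytokine assay as planned.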